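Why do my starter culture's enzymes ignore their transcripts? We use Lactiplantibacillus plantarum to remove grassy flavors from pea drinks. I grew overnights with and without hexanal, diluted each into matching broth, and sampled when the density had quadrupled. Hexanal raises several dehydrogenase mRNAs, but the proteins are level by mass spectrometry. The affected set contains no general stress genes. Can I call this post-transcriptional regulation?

That label could mistake real enzyme induction for blocked expression. After two doublings, a quarter of your biomass is inherited. The plain overnight may have induced those same dehydrogenases through its own metabolites, even exceeding the treated overnight once the hexanal was gone. Old enzyme in controls would then balance new enzyme in treated cells. Matching broths and absent stress genes cannot exclude this.

Test the possibility by quantifying the enzymes in each inoculum, then resampling after roughly eight doublings of sustained exponential growth. Carryover predicts that a protein difference will emerge.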